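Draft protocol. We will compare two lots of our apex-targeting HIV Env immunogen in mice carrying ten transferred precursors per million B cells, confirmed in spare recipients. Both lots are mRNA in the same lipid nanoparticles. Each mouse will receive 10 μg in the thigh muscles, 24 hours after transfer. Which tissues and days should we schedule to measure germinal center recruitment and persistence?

Comments. Poor engraftment is the usual fear, but the spare recipients cover that.

Two preparations share one setting here, which can penalize whichever it suits less. Gene-finding programs show this: long DNA flanks around training genes can hurt one program and spare another, for unknown reasons. Thigh injection can likewise hide priming by soluble apex trimer in Sigma adjuvant, which works intraperitoneally. Both of your lots, however, are mRNA, which primes well from muscle at this precursor frequency. Keep the shared route and schedule as usual.

1. Inject 100 μL in total, within approved volume limits.
2. Collect inguinal nodes on days 13 and 42.
3. Report antigen-specific donor cells as a percentage of germinal center B cells.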